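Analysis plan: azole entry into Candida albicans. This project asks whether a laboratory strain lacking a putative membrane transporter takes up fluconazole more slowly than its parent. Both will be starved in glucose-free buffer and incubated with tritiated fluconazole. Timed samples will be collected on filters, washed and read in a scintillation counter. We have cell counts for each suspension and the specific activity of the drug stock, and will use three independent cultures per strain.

Scintillation counting can detect amounts of azole in starved cells that need not give a visible signal under a microscope. That distinction determines whether buffer is suitable. When a coumarin-tagged azole is imaged, cells loaded in PBS can stay dark regardless of glucose or pump activity, and loading must move to rich growth medium. Here the label is tritium and the readout is radioactivity, so the standard starved-cell assay will proceed. Starvation also usefully suppresses the energy-dependent export that would obscure entry.

Counts from cell-free filters will be subtracted from each sample, and the remainder corrected for counting efficiency. Dividing disintegrations per minute by specific activity, expressed as disintegrations per minute per picomole, will give picomoles of drug. This amount will be normalized to cell number.

For each culture, we will fit a slope to the early, linear part of the uptake curve. The mutant-to-parent ratio of mean slopes will be reported with a confidence interval, treating cultures as the replicates. Conclusions will apply to entry into energy-depleted cells.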